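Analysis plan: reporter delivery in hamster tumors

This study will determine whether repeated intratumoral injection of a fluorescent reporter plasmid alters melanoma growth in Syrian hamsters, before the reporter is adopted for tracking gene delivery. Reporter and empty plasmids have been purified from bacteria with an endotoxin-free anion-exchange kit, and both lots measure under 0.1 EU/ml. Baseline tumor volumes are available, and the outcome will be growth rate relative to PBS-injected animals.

Both plasmids will undergo three Triton X-114 extractions and reprecipitation, because bacterial stimulants undetected by endotoxin testing can slow tumors. An additional arm will receive unextracted empty vector, matched for lot, dose, and supercoiled fraction, since existing evidence is limited and confined to mice. We will compare slopes of log volume in a mixed model. Slowing that extraction removes will be attributed to probable contamination, and CpG sensing will be considered only for slowing that remains. The reporter's own effect will be estimated against extracted empty vector.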